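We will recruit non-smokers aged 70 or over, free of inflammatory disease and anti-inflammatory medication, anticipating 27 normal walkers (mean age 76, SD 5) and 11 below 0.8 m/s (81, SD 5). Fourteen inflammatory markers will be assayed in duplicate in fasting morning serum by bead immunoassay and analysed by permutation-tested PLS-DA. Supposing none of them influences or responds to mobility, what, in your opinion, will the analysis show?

PLS-DA grew out of chemometrics, where many correlated measurements are made on samples that can often be arranged to differ only in the property of interest. Its permutation test assumes that, without an effect, samples are exchangeable between classes. People grouped by walking speed do not quite meet that condition: these slow walkers are five years older, and some inflammatory markers rise with age. Shuffling labels would not distinguish an age signal from a mobility signal.

The question is how much signal five years can supply. The gap is one within-group standard deviation of age, but age is a weak predictor of cytokine levels among screened people over 70. With rough correlations of 0.1 to 0.3 for the age-sensitive markers, the groups would differ by about 0.1 to 0.3 standard deviations in those markers, and less in the others. With 27 and 11 participants, the standard error of a standardised difference is about 0.36. Reliable detection would need a shift near one standard deviation even for a single prespecified marker. Combining markers helps only modestly, since their age trends overlap and the model must estimate its weights amid considerable noise.

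Chance separation is the other concern. Fourteen variables can produce a persuasive training score plot in 38 people, but they do so for shuffled labels too. A permutation test that repeats the whole fitting procedure accounts for this.

The likeliest result is therefore no significant discrimination, with cross-validated performance near chance, Q² near or below zero, and a test statistic within the permutation distribution. Age may lift the probability of a significant result somewhat above the nominal 5%, perhaps to roughly 10%. It would merit adjustment if a positive result appeared, but it is unlikely to produce one here.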